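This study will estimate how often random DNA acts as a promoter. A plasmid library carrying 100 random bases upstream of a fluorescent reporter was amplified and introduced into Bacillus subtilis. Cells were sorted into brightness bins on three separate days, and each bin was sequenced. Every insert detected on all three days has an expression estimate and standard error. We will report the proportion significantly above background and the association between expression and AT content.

All three sorts share one amplified library, so mutant copies of an insert can recur daily with ample reads. One such family could contribute a fifth of the inserts, distorting estimates and overstating precision. We will therefore first cluster inserts by single linkage on edit distance, selecting a cutoff within the range where membership is unchanged, and report family sizes. The active proportion and its interval will count each family once, through its most precisely measured member. The AT content regression will include family as a random effect.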